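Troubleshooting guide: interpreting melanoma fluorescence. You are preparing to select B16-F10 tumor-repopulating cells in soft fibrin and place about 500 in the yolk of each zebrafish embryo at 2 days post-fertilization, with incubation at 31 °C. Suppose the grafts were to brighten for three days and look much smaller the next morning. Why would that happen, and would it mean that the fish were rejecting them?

Host immunity is a likely cause, but it has not been proved. The pattern itself is known: in this system, tumor-repopulating cells more than double by day 3, drop abruptly between days 3 and 4, and decline through day 6. Dexamethasone prevents the drop. The loss therefore depends on a drug-sensitive process and is not an unavoidable result of living in yolk at 31 °C. Because the drug might also act directly on tumor cell survival, rescue does not demonstrate rejection.

You can keep the grafts without settling the mechanism.

1. Check the pattern in your facility, as outcomes vary from lab to lab. Yolk grafts of otherwise vigorous cells can enlarge, stay level or regress. Inject a small yolk group and a small perivitelline group, both at 31 °C.
2. Take pictures on injection day and on each of the next six days, letting them show whether a maximum exists. First and last pictures alone could make a strong early expansion look like no growth.
3. Multiply projected tumor area by mean fluorescence, calibrate the product to cell number and normalize it to injection day.
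4. Where burden peaks, give peak/initial as growth and final/peak as persistence. Elsewhere, keep final/initial.
5. Record distant foci apart from burden. Some cells survive the drop and go on spreading.
6. For yolk grafts needed beyond day 3, give dexamethasone at a tolerated dose and give control larvae vehicle alone. Expect more tumor cells in treated fish on days 5 and 6.

If your cells expand only in the perivitelline space, move there, since the drug cannot be assumed to rescue grafts that never start growing. For the rise and fall described here, use dexamethasone and describe the loss as dexamethasone-sensitive.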